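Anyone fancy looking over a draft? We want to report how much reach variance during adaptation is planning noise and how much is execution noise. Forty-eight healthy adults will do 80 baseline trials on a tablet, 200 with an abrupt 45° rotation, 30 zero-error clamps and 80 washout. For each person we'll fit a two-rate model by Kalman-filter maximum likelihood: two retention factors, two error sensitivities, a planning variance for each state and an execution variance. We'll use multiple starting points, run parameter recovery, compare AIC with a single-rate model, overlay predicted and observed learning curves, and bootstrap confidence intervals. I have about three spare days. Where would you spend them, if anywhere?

Ordinary reach scatter is perhaps 3°, which over 390 trials amounts to about 3,500 squared degrees. Planning noise of around 0.5° per trial would inject only about 100 over the whole session. Now consider what people do after an abrupt 45° rotation: many try different aiming directions, or suddenly discover the solution. Just five jumps of 20° contribute 2,000 squared degrees. Your model has to assign whatever its smooth learning rule misses to constant noise terms, and jumps that persist will look like planning noise. A handful of strategic trials could therefore determine your headline number.

Multiple starts deal with local optima, and parameter recovery will show whether seven parameters, especially the two planning variances, can be separated with this many trials. But recovery uses data generated by the model, which contain no such jumps. AIC can prefer two rates even when both candidates describe the noise badly, and bootstrapping can put tight intervals around a biased estimate. The learning curves mostly test the mean, where an error of a degree or two disappears beside 45° and individual jumps average into a smooth rise. None of these directly asks whether the model reproduces the variability you intend to divide up.

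That division rests on temporal structure, since planning noise carries forward in the state, while execution noise affects later reaches only through error correction. I would spend the three days testing that structure, on pilot data if collection has not begun. Simulate a few hundred complete sessions from each person's fit, letting the model generate its own errors. Then compare real and simulated variance and short-lag autocorrelation, detrended identically, in baseline, early rotation, late rotation and washout. Pool the discrepancies across people, because an autocorrelation from 80 trials is uncertain by about 0.11, falling to about 0.02 across 48 participants.

If the observations sit within the simulated ranges, report the partition as planned. If the mismatch is concentrated after the transitions, give those trials their own variance terms and report the partition for settled adaptation. If it persists throughout, report total variability without labelling its components planning and execution noise.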